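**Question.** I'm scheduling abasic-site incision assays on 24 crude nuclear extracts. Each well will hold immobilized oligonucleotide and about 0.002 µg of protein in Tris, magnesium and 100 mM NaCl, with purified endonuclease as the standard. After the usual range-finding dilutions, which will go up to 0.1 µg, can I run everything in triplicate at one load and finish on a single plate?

**Best answer.** A single load can mislead when a crude sample contains things that suppress its own signal. Seawater analysts meet this when one class of surfactant conceals another from a dye. The version to know on these plates affects glycosylase assays: their activity is weak without competitor DNA and falls above about 0.5 µg of extract, probably because there is enough DNA-binding protein to cover the substrate.

You, though, are measuring incision at less than a hundredth of that load. Abasic-site incision normally needs very little extract, and in that range it works without competitor. Keep your buffer and your schedule. Triplicates will take 72 wells of a 96-well plate, leaving 24 for standards and the usual controls.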